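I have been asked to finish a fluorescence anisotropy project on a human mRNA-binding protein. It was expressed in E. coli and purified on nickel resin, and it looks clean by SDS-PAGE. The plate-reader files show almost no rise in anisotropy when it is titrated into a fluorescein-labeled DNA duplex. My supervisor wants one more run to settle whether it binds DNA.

Simply repeating the plate would settle little. The reader sees only my labeled duplex, so protein occupied by bacterial RNA could look inactive. Such RNA can survive even SDS gel purification, and I cannot expect nickel resin to remove it.

What I need most is a pair of curves from the same stock, one RNase-treated and one mock-treated. I will start with 0.5 units of RNase A and 20 units of T1 per 500 ng, for 30 minutes at 37°C, before adding DNA. Matching wells will contain duplex and each RNase concentration, since RNase A could raise the anisotropy itself.

I will also spin the digest and check that my protein stays in the supernatant. After removing digestion products, I want no RNA on a stained gel and an A260/280 near 0.5–0.7. Failing that, I will try anion exchange, or 4–8 M urea washes and refolding on the column.

The evidence for masking comes from very few proteins, so only my paired curves can tell me whether it matters here.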